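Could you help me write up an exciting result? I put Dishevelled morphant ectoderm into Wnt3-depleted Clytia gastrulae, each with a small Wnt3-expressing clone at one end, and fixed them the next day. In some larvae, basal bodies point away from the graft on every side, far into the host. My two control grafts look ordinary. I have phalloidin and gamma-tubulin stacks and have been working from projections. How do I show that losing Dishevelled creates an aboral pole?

Such poles can arise when grafts heal incompletely, even without knockdown, and two controls could easily miss that. Hide gamma-tubulin and inspect side views and surfaces of uncompressed larvae. Flag protrusions, rosettes and smooth borders encircled by elongated cells, and report their frequency per treatment. Then compare only flush, unflagged grafts, adding more controls. On limited evidence, core polarity knockdowns reverse aboral neighbours while sparing oral and lateral ones. A nearby Wnt3 clone can mask this, so record its distance. Credit Dishevelled with the pole only if it persists around well-integrated grafts and is absent from matched controls.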